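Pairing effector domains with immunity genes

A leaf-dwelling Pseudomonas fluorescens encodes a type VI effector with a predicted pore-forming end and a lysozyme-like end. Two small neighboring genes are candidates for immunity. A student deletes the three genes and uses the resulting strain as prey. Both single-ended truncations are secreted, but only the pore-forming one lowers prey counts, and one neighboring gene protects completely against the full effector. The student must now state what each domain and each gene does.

These results leave the second pair unresolved, because kin can survive a delivered, functional domain even without immunity. Repeat the mapping in another species, such as laboratory E. coli, after confirming that periplasmic expression of the lysozyme-like domain harms it. Use an attacker that still secretes Hcp but lacks its other antibacterial effectors, whose killing would mask the result. Deliver each truncation to prey carrying neither, either, or both candidates, and pair it with the gene that alone protects. Such kin resistance is sparsely documented, so run both species side by side to check.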